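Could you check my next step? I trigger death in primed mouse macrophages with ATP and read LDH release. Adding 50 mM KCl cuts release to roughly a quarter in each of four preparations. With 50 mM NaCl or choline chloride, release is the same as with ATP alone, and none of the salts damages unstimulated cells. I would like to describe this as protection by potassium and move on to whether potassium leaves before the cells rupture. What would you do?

Go ahead with the dose you have. I would ask for a titration of every salt if your controls were also protective, as can happen with amoebic killing, because nearly complete protection hides differences in potency. Your sodium and choline wells die just as they do with ATP alone, so the contrast is already clear.

Subtract salt-matched background, compare conditions within each preparation, and report the effect with its confidence interval. Then follow intracellular potassium and LDH at short intervals after ATP, looking for potassium to fall before release begins.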